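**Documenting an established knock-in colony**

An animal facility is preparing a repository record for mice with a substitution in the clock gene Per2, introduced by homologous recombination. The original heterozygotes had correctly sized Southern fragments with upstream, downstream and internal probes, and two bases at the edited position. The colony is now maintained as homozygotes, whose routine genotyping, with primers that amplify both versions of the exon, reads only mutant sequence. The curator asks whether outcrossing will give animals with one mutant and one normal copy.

The answer depends on whether the targeted chromosome still carries normal sequence. When only heterozygotes have been examined, it might, because a tandem duplication longer than the probed fragments can preserve a normal copy while giving all the expected bands. In this colony, the homozygotes already yield only mutant sequence in an assay able to detect either version, which excludes such a copy. No additional dosage test is needed. The facility should list the allele as a replacement and confirm that outcrossing to wild type gives one copy of each.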